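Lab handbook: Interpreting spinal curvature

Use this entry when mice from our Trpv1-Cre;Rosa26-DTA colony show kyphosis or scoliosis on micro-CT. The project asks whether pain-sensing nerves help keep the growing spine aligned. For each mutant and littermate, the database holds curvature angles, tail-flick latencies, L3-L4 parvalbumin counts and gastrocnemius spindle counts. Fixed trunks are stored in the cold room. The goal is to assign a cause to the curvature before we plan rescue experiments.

Proprioceptors differ molecularly according to the muscle they supply. Some serving the back express Trpv1 before birth, so this cross can kill them while leaving leg spindles normal.

1. Count parvalbumin/Runx3 neurons per ganglion at T6-T9, separately from L3-L4, in both genotypes. Back-type cells form roughly 60% of mid-thoracic proprioceptors but 10% at L3-L4, where their loss is easily hidden.
2. Stain matched regions of erector spinae for VGLUT1 and neurofilament. Record absolute numbers of innervated spindles and tendon organs, because percentages overlook spindles that never formed.
3. Stain the cord for VGLUT1 and ChAT, and score boutons on median and lateral column motor neurons separately. The median column drives back muscles, so selective loss should appear there.
4. Assign a cause only after these checks. If back proprioceptors are depleted, the curvature cannot be credited solely to missing pain input, and a rescue aimed at nociceptors may fail. Depletion alone does not prove that it bent the spine, since that link remains unestablished.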